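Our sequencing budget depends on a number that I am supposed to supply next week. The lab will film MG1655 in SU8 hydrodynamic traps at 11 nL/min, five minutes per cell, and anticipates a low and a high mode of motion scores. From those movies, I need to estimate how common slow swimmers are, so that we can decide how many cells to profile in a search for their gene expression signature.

The obvious move is to take the low mode's share and divide the number of slow cells we want by it. But that treats everyone in the mode as a lasting type. These bacteria switch between vigorous and weak motion in the traps, so some will be ordinary swimmers that I happened to film at a quiet time. I could budget for far too few cells, chasing a group rarer than I claimed.

Before doing that arithmetic, I'll open up each low-mode movie. Using only the occupied portion, with arrival and escape removed, I'll plot the standard deviation of trap intensity across sliding 5-second windows, scaled by the empty-trap standard deviation. A cell that rises to the high level doesn't belong in my count of persistently slow cells.

I'll also film some for longer. If the share staying low keeps shrinking, my estimate is a ceiling, which makes the number of cells to profile a minimum.

I'll list time spent slow on its own line and base the budget on the cells that stay slow, noting how long I watched them.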